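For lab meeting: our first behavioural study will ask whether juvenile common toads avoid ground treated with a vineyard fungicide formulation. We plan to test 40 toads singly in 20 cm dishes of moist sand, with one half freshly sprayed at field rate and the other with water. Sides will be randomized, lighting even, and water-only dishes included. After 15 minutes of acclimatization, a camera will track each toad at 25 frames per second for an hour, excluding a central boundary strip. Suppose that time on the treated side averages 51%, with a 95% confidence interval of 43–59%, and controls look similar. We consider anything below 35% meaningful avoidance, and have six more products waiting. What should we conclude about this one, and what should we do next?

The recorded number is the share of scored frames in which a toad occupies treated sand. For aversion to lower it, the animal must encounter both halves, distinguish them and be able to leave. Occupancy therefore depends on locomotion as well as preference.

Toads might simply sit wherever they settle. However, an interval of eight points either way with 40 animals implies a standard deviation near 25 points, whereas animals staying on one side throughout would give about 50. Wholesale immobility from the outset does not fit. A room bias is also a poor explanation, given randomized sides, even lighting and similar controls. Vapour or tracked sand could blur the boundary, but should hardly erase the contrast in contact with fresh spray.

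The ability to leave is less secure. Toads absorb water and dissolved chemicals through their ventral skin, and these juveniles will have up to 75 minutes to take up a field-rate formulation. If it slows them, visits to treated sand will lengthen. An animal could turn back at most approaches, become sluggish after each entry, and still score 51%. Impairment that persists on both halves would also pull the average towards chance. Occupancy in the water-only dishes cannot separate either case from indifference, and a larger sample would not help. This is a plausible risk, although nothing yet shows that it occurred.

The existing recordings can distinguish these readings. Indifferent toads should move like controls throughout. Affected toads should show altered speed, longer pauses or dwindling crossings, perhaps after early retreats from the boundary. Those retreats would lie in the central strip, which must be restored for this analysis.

Even normal movement, however, would leave open whether this hour represents how a toad chooses ground. A recently handled animal in a strange dish may explore or seek an exit regardless of what is underfoot. Over a day, occupancy should depend mostly on where it rests, and irritation through the skin may take prolonged contact to develop. A toad that eventually refuses to rest on treated sand could therefore score about 50% at first. The interval describes only minutes 15 to 75 and sets no limit on later avoidance. Neither more frames nor more animals would change that.

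The supported conclusion is that no avoidance was detected in the recorded hour, and that the test was too short to establish whether the product is avoided. Indifference and strong delayed avoidance both remain possible.

The next step is to hold the other six products and repeat this one with fresh toads and the same controls for about 24 hours, using infrared light in the dark phase. Scoring one position every 15 minutes keeps the effort small. Hourly occupancy will show whether the estimate has settled or needs longer, and comparing movement with the water-only dishes in the same footage will address sluggishness. That time course should set the duration for the remaining products.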